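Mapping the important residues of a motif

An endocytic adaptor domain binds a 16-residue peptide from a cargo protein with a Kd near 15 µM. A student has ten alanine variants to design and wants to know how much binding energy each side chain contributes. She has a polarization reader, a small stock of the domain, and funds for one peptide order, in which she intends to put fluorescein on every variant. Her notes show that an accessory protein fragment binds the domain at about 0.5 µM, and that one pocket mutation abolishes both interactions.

The energies require reliable affinities, which labeled variants are unlikely to supply. At 1 µM protein, only about 6% of the parent peptide would be bound, and weakened variants would give less signal still. The dye may also make them insoluble.

The shared pocket offers a better route. Label the tighter accessory fragment, keeping its known boundaries, and order the cargo peptide and all variants unlabeled.

Check that this tracer is soluble, then measure its Kd. Set total protein to P = Kd × f/(1 − f) + f × L, with bound fraction f = 0.5 and total tracer L. Titrate the parent peptide to about twenty times its expected inhibition constant, here 300 µM. A sigmoidal fall toward free-tracer polarization confirms competition and provides the positive control.

Next, titrate each variant and fit the full competitive equilibrium for its inhibition constant, Ki. Calculate ΔΔG = RT ln(Ki of variant/Ki of parent). Report a lower bound for variants that barely displace the tracer at their solubility limit.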